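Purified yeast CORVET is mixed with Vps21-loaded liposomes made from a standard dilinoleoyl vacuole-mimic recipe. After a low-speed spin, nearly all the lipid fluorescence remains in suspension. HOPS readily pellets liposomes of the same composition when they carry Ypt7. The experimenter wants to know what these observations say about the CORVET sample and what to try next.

Question 1. Is the CORVET inactive?

It may be healthy. Standard recipes supply 1–2 mol% PI3P, which serves HOPS, whereas efficient CORVET tethering takes about 10.

Question 2. What should change?

Remake the liposomes with 10 mol% PI3P, subtracting the increase from PC, and repeat the assay. Evidence for the exact level is sparse, so titrate if possible.

Question 3. Would dilinoleoyl PC/PE with that much PI3P suffice?

No, other components also matter. Retain the whole dilinoleoyl background, including PI, PS, PA, ergosterol and diacylglycerol.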